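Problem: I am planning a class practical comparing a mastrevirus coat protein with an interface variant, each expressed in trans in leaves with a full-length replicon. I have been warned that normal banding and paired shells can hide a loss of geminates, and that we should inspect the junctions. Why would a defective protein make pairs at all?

The cause is unsettled. Two shells might start on one DNA, separate shells might stick together, or weak geminates might round up during preparation. The effect itself is established: begomovirus interface mutants expressed this way can make abundant pairs without geminates, and they band normally because density mainly reflects composition. Assume your mastrevirus variant's pairs could be either form. Give the class coded negative-stain electron micrographs of identically prepared variant and wild type, and have them count as geminate only pairs split by a straight, full-width line.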